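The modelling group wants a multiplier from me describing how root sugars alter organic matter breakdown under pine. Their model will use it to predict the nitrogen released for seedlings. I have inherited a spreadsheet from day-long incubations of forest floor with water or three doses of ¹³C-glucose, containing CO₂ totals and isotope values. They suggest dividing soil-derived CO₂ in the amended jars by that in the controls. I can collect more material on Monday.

That ratio would make nitrogen release follow respiration. But microbes can burn glucose while stripping nitrogen from organic matter, so native CO₂ can dip while gross mineralisation rises severalfold. My multiplier could push their prediction in the wrong direction. Net ammonium change won't settle it, because uptake conceals production.

I'll repeat the gas incubation alongside three sets of extraction jars, matching doses, controls and moisture. Each extraction jar gets ¹⁵NH₄Cl at 99 atom% and about 3 mg N per kg, mixed well. At 0, 4 and 24 hours, I'll shake 10 g with 50 mL of 1 M KCl for an hour, filter, and diffuse the ammonium onto acid traps with MgO for three days.

Using ammonium-N per soil mass, M, and its ¹⁵N atom% excess, E, I get:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

I'll deliver separate carbon and nitrogen responses, each as amended minus control. If their signs differ, one multiplier cannot represent both. I'll also flag that microbial turnover could supply extra ammonium, and that one day cannot establish seasonal rates.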